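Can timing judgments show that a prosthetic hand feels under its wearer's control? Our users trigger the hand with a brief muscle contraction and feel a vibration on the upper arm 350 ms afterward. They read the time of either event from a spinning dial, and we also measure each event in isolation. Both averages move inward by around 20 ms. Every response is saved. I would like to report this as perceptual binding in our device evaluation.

Divide 20 by 350 first. Wearers answering about the other event on roughly 6% of trials would give you the same averages with unchanged perception.

To separate the explanations, fit each wearer's untrimmed responses, measured from the contraction. The isolated trials fix a null model of two normal densities, fA for contraction and fO for vibration (plus 350 ms), with variances vA and vO. The mix-up model adds one parameter p: each response comes from the requested event's density with probability 1 − p, and otherwise from the other's.

The perceptual rival is causal inference. Sample 100,000 null pairs, each with separation D, and take V = vA + vO + 100. Integration delays the contraction by D·vA/V and advances the vibration by D·vO/V. Its probability, or its weight in an averaging variant, is cL/[cL + (1 − c)/250], with c fitted and L the Normal(0, V) density at D.

Choose among maximum-likelihood fits by AIC, requiring a lead of about 2.5. Decide now to show p and results both including and excluding wearers favoring mix-ups. Evidence with prostheses is thin, so test model recovery on simulations of your design.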